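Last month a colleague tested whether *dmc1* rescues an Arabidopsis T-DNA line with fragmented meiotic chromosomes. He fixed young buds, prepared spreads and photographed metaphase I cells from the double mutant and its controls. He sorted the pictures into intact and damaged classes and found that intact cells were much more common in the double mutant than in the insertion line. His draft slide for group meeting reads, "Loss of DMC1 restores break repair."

The slide claims more than he measured. Damaged chromatids may stay hidden within normal-looking univalents while sisters are attached, so his sorting could greatly overstate rescue.

He should return to the buds and tally fragments at anaphase II or early telophase II, aiming for 50 cells from several plants of each genotype. He should also compare seeds per silique with both single mutants. Real rescue would resemble *dmc1* on both measures, with evidence that breaks still form. If almost all late cells contain fragments, the slide should read, "Milder phenotype, repair still defective."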